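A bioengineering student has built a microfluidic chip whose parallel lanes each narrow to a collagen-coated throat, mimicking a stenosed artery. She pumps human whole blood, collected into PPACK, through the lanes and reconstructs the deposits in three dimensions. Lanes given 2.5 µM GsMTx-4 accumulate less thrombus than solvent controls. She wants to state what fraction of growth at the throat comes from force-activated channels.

**1. Why can her existing lanes not supply that fraction?**

The peptide also takes roughly 40% off calcium signals through P2X1, an ATP receptor. Ectonucleotidases keep this receptor responsive in whole blood, whatever the lane's shape, and it helps thrombi grow. Her difference may therefore credit force sensing with some of ATP's work.

**2. How should she load and analyse the next chip?**

She needs four solvent-matched lanes per donor: control (C), GsMTx-4 (G), the P2X1 antagonist NF449 at 1 µM (N), and the combination (NG). The decisive pair is NG and N, since neither has working P2X1. She reports 100 × (1 − NG/N) as the GsMTx-4-sensitive percentage under blockade, and 100 × (N − NG)/C as that loss relative to untreated growth.

**3. How can she trust the blockade?**

NF449 should eliminate the Fura-2 response to 10 µM α,β-methylene ATP in washed platelets supplied with external calcium and 0.32 U/mL apyrase. If N equals C on the chip, she should investigate receptor desensitisation or failed antagonist.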